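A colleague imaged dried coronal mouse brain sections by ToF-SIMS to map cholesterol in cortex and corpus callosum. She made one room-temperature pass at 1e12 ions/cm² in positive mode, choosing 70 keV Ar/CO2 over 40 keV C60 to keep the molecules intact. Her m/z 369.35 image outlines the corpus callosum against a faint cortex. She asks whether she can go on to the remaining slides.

Counts at a fixed dose depend on ejection and ionisation as well as on molecular survival. Under these conditions, C60 should outperform Ar/CO2 despite causing more fragmentation, so her faint cortex may reflect the beam. She should try water clusters first, because C60 also misses grey matter in some labs. Since the ranking is only lightly replicated, she should compare the beams on spare tissue at matched dose, averaging counts/(dose × area) over about five areas in each region. She can then continue with one that shows both regions clearly.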